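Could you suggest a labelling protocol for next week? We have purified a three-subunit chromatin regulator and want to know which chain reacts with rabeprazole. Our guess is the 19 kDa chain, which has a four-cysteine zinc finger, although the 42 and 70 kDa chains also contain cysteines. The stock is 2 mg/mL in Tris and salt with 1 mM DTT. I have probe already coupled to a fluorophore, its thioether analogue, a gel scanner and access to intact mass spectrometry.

Plan on a brief probe pulse in the continued presence of N-ethylmaleimide (NEM). Simple incubation followed by quenching lets exposed thiols remove the disulfide-linked label or pass it between chains. NEM disables those thiols while leaving most zinc ligands available to the probe.

1. Remove the DTT by exchanging into 50 mM Tris, 150 mM NaCl, pH 7.5. Adjust the protein to 0.2 mg/mL.
2. Treat 10 µL with an equal volume of freshly dissolved 40 mM NEM for 10 minutes at room temperature.
3. With no cleanup, add 10 µL of 3 µM probe. Stop at 2.5 minutes with non-reducing loading buffer and run the gel.
4. Since experience with this procedure is narrow, also try 0, 1, 10 and 50 mM NEM. Settle on the smallest dose giving sharp, selective labelling.
5. Check for overalkylation by intact mass. Each chain's gain from NEM alone, divided by 125 Da, should approximate its count of non-coordinating cysteines.
6. Confirm that the thioether gives no band. NEM treatment itself is not a negative control.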